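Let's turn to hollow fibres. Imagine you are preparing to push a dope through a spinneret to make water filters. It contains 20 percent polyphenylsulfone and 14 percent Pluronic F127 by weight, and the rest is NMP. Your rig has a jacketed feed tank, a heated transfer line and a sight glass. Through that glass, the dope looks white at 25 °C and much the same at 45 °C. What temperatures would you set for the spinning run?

Most of you would turn up the jacket, because heat usually helps things dissolve. But this dope demixes on heating. With 20 percent polymer and 10 to 15 percent additive, you are already in the two-phase region at 20 °C, and you stay there until the NMP boils. The spinning rig does nothing to change that.

What you need is a trip through the cold. Chilling lets the components mix, and when you come back to room temperature, they are slow to separate again. You spin during that delay.

So get your hot work out of the way. Stir hard at 120 °C for about five hours, and degas in a closed vessel at 60 °C for about twelve. Let it cool. It will be cloudy, and if it has formed layers, stir them gently together.

Now comes the step that matters. Seal it and take it down to about minus 16 °C. If it turns to jelly, keep it. There is no established holding time, so try overnight, use small vials to explore the timing, and remember that a tankful cools more slowly.

Next, let it drift back to between 20 and 25 °C, still sealed so that water cannot condense into it. Budget a few hours, or more for a large batch. You want a transparent, smoothly flowing liquid with no layers or lumps. If you see haze, give it more time in the cold before you reformulate.

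Then spin promptly, with the tank, line and spinneret all at room temperature. You will be tempted to heat the line to ease the pumping. Leave it off, because this dope is metastable and warmth can undo your work.

We have no established shelf life, and the evidence covers few materials. Rehearse the cycle with your own grades, and time how long a spare vial stays clear before committing to a long run.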